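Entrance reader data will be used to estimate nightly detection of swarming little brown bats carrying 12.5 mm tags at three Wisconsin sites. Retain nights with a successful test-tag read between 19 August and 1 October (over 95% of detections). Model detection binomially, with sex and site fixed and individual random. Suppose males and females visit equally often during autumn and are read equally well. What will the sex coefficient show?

A passive tag is logged when a bat passes close enough to the entrance antenna, so nightly detection depends on both visiting and being read. The test-tag requirement removes nights when a failed reader would have produced false absences. The sex coefficient then compares the log odds of detection for males and females, allowing for site and repeated records from individuals.

The date limits could create a difference if one sex did much of its visiting outside them. However, the window holds over 95% of detections and applies to both sexes. The few excluded records leave little room for an imbalance, and different peak dates within the window would largely average out.

With equal visiting and equal readability, the sex coefficient should be close to zero, corresponding to an odds ratio near one, and its confidence interval will usually include zero. Males and females at a given site will have about the same estimated nightly detection probability, with consistently frequent or infrequent visitors reflected in the individual random effect.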